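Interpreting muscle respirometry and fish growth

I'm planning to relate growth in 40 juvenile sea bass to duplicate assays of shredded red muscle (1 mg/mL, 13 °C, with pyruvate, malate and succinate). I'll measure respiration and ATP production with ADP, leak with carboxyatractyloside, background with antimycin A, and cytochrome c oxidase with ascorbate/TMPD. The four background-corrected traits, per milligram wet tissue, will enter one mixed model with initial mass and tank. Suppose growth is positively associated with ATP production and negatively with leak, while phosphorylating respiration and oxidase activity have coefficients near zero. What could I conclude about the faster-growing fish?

I first ask what differs between a milligram of one fish's muscle and a milligram of another's. Mitochondrial content, water, fat and stray white fibres can all vary, and dividing by wet mass cancels none of them. Could faster growers simply have more mitochondria? That would raise ATP production, leak, phosphorylating respiration and oxidase activity together. Here, ATP production and leak point in opposite directions, with oxidase activity and respiration already in the model as proxies for content. Imperfect proxies could leave some confounding, but it would have to act very differently on the two traits to create this pattern, which seems unlikely.

Next I wonder whether the background really cancels. Antimycin A does not account for ascorbate/TMPD autoxidation, which needs its own chemical blank. At a fixed temperature and tissue concentration, and with similar oxygen levels, that error should be mostly a shared offset, which changes the intercept and leaves the slopes alone. It would need to vary about as much as oxidase activity does between fish to undermine the adjustment.

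I also need to read the coefficients conditionally. These traits are probably correlated, so a coefficient near zero means that a trait adds little once the others are known. It does not show that respiration or mitochondrial content is unrelated to growth on its own. That limits the wording, but it also makes the ATP result informative, because more ATP at the same oxygen consumption means better coupling.

I would conclude that, for comparable initial mass, tank and oxidative capacity, faster-growing fish have red muscle mitochondria that make more ATP and spend less oxygen offsetting proton leak. That supports greater mitochondrial efficiency under these assay conditions, which I would illustrate by plotting growth against the ATP-to-oxygen ratio. It remains an association in one tissue and does not establish that efficiency causes faster growth.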